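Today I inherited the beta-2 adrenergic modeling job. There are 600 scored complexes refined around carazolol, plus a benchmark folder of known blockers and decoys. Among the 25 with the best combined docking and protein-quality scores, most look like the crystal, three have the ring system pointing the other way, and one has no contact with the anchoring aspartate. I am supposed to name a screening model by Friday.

I'm tempted to delete those four, but carazolol won't be there during screening. Their pockets could suit other blockers, and a crystal-like pose doesn't guarantee any improvement.

I'll group all 25 by Jaccard distance between interaction fingerprints and advance each group's best scorer, singletons included. Then I'll dock the benchmark into them and the unrefined crystal, and see which retrieves each blocker family earliest. Oddness itself proves nothing, and support for this is thin, so I'll save some blockers for a final check. If the crystal comes first, that's Friday's answer.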